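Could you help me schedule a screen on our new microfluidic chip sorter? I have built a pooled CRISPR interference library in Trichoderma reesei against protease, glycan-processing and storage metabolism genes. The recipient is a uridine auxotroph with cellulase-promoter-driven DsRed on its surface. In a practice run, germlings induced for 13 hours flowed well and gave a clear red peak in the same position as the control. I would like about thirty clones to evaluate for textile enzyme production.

The most useful change is to induce for days and then sort protoplasts. Your target processes probably constrain production only when the secretory load is high, so useful knockdowns can resemble the control at 13 hours on any instrument. Older mycelium cannot pass through your chip, but its protoplasts can, and they keep enough DsRed signal even though the wall has been digested.

1. Start fresh library spores in minimal medium with 2% glucose for 24 hours at 28 °C. Take a marker-matched parent with a nontargeting guide through every step.
2. Move one-tenth volume to minimal medium with 2% microcrystalline cellulose, and shake for 72 hours at 160 rpm.
3. Harvest the hyphae. Treat them at 30 °C with 10 mg/mL lysing enzymes plus 1 mg/mL cellulase in osmotically stabilized buffer until protoplasts are plentiful.
4. Filter away cellulose and undigested hyphae. As precautions, maintain about 1 M sorbitol and run at low pressure.
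5. Look for library events beyond the control's bright edge. If there are none, measure secretion over time and try harvesting later.
6. Deposit about ninety of the brightest singly into minimal medium with 2% glucose and 1 M sorbitol. Expect to lose roughly two-thirds.
7. Let them recover for 96 hours at 28 °C with gentle shaking, then put 10 µL on potato dextrose agar to sporulate.
8. Measure flask endoglucanase near day five of induction. Divide by mycelial protein, since leftover cellulose inflates dry weight. Compare with the marker-matched control, because the auxotroph may underproduce and exaggerate your gains.

The evidence for this approach is limited. The effect of timing has not been separated from that of inducer or cell form, so treat 72 hours as a first guess. Where the remaining fluorescence sits is also unknown, which makes the enzyme assay essential. Include randomly chosen transformants in it to learn whether sorting enriched anything.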